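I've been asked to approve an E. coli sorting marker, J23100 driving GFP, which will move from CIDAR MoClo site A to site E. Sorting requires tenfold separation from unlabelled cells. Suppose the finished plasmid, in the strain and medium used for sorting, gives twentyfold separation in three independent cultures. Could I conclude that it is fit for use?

A compact promoter is getting a new upstream neighbour, and that can alter its output, probably because polymerase grips DNA outside the part itself. J23100 is about 12.5 times weaker behind the four-base scar E than behind A.

That misleads people who rely on a measurement from the old position. My supposed measurement comes from the final plasmid under working conditions, so whatever the scar costs has already been paid. Keeping the old junction or screening spacers is only necessary when performance in the intended context falls short.

Twentyfold separation meets a tenfold requirement. With that result I would approve the plasmid as built and start sorting.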